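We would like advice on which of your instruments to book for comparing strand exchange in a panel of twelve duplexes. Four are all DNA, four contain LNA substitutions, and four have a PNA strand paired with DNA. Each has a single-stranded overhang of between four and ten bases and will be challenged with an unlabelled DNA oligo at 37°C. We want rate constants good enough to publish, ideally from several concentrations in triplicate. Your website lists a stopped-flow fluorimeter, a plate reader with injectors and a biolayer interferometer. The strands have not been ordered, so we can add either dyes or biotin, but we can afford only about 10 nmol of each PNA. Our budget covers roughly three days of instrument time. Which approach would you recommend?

I would book the plate reader with injectors for most of the time, keeping half a day on the stopped-flow for the fastest duplexes. Your rates could span several orders of magnitude, and twelve duplexes at five concentrations in triplicate means 180 traces, which is practical only in parallel.

Expect the PNA duplexes to be slow despite their tight binding. All-DNA rates level off near 10⁶ M⁻¹s⁻¹ at about six overhang bases, whereas PNA may only approach 10⁵ M⁻¹s⁻¹ with ten. At 100 nM invader, allow minutes for the longest PNA overhang and hours for the shortest, then adjust from your screen, since sequence and labels matter.

Put a fluorophore on the displaced DNA strand and a quencher on its partner, at the blunt end away from the overhang. Keep the dye pair and position the same throughout, since labels affect stability. At 10 nM in 100 µL, each well uses 1 pmol, so 10 nmol of PNA is ample.

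- Before the booking, check concentrations by A260, anneal with about 20% excess quencher strand, and confirm the duplexes on a native gel. Use one buffer throughout, such as PBS with 0.01% Tween 20, and black non-binding plates.
- On day one, screen everything at 100 nM and 1 µM invader to find the timescales. Start the slowest reactions, probably including the short PNA overhangs, that evening in a sealed plate.
- On day two, run five concentrations per duplex, at least tenfold above the quencher strand. Inject and read fast reactions well by well, and group slow ones together. Prewarm everything, and include wells without invader and fully displaced controls, since slow traces can look finished.
- On day three, use the stopped-flow for half-times below about ten seconds, then finish repeats from independent annealings. Measure one duplex on both instruments to show that they agree.

Fit each trace to an exponential and plot the observed rate against invader concentration. The slope gives the second-order rate constant, while curvature suggests that a step after binding is becoming limiting. Injector priming can take around a millilitre, so order plenty of invader and pipette the slow reactions by hand.

I would choose the interferometer only if you care about behaviour on a surface, because tethering and mass transport complicate comparison with solution rates.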